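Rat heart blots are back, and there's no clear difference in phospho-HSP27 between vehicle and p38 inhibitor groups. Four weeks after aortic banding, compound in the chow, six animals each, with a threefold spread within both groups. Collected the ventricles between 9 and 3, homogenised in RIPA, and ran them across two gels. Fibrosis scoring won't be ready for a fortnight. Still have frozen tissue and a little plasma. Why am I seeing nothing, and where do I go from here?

My best bet is that variable drug exposure and sample handling are hiding any effect, so this blot doesn't yet show that the inhibitor failed.

1. Drug levels may have fallen before collection. Rats eat mostly at night, so a short-lived compound could be largely gone by afternoon. Plot signal against collection time, looking for a rise in treated animals only. Next time, collect within two hours of lights on, alternating groups.

2. Phosphorylation may have changed during harvest or lysis, which would also explain the vehicle spread. Ischaemia activates p38 within minutes, and plain RIPA doesn't adequately block phosphatases. Pulverise the same left ventricular region under liquid nitrogen and extract with fresh phosphatase and protease inhibitors, ideally in SDS buffer, since stressed HSP27 can shift into the insoluble fraction.

3. The blots may be adding noise. Run all twelve on one gel and normalise to total HSP27, which can rise with hypertrophy. Check that the antibody recognises rat Ser86, equivalent to human Ser82, if that is your site. Rat cells treated with anisomycin, with and without inhibitor, make good controls.

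4. There may be little activity to inhibit at four weeks, or banding severity may vary. Compare with shams if available, and plot signal against pressure gradient or heart weight relative to tibia length.

5. The dose may have been too low. Check food intake and body weights, and have leftover chow assayed.

Do the time plot today, then re-extract and rerun. Add phospho-MK2, a more direct readout, rather than phospho-p38, which can stay high despite inhibition. If phospho-MK2 falls while phospho-HSP27 persists, don't raise the dose, as p38 is probably inhibited and another kinase may be acting on HSP27. Reserve the plasma for drug measurement by LC-MS. Low levels point to dosing or timing, while adequate levels point towards the assay or weak pathway activation.

If it remains unclear, feed a few rats the chow for a week and collect plasma and heart at lights on and late afternoon. Keep the fibrosis scoring going, blinded, since it reflects all four weeks of treatment.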